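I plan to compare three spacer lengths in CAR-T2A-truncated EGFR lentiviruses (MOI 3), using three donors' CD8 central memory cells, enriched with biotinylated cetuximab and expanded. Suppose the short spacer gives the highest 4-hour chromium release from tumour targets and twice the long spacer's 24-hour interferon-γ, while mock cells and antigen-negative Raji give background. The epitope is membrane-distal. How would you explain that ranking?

Before attributing the ranking to geometry, I'd ask whether your three products differ in anything besides the spacer. Cetuximab selects for truncated EGFR, so you could in principle enrich populations with unequal surface CAR. However, T2A makes the marker and CAR from one open reading frame, which ties their synthesis closely together, and you have matched the MOI, donors, starting subset and selection. What doesn't necessarily cancel is folding or trafficking after translation. The long CAR would need a surface deficit large enough to limit both killing and cytokine release, and conventional antibody-derived spacers generally express well. That makes expression a less likely explanation, and staining the shared binding domain would document it easily.

If your long spacer contains an IgG CH2 domain, it could also bind Fc receptors and cause antigen-independent activation. That can matter greatly in mice, but there is little opportunity for it in purified CD8 cultures, and background responses to Raji argue against it driving these assays. Together with the mock cells, that control supports activity that depends on both CAR and antigen.

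I would explain your ranking by the distance between the two cells. A membrane-distal epitope is already easy to reach, so a short spacer can bind it while holding the membranes close, nearer the roughly 15 nm gap of a natural T-cell receptor contact. A tight contact helps exclude the bulky phosphatase CD45 and favours sustained signalling and directed granule release. A long spacer adds unnecessary distance and flexibility, so each engagement signals less efficiently, giving less lysis at four hours and half the interferon-γ at 24 hours. You would be inferring that mechanism from function, but it is the likeliest one, and I would take the short spacer forward for this epitope. A membrane-proximal epitope could well favour a longer one.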